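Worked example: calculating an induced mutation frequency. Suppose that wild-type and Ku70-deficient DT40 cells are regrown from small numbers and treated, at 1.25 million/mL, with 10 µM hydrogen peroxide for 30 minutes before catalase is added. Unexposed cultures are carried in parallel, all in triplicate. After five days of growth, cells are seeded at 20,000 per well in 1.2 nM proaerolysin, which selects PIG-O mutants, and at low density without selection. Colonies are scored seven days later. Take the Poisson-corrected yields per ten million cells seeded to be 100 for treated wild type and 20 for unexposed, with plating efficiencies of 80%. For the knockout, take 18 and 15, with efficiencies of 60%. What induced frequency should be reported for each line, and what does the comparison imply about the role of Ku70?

Let's first put everything on a per-viable-cell basis. For wild type, we divide 100 and 20 by 0.8, giving 125 and 25 mutants per ten million, so the induced frequency is 100. For the knockout, we divide 18 and 15 by 0.6, giving 30 and 25, so the induced frequency is 5. The backgrounds match, and the responses differ greatly.

Now we should ask whether peroxide simply kills more knockout cells and makes their yield look low. Both lines receive the same concentration at the same density, so exposure is comparable. Cells that die during the five days drop out of both the mutant count and the denominator, and plating efficiency corrects for the remaining difference in colony formation. General toxicity therefore doesn't lower the frequency. To hide a wild-type response, killing would have to remove about 95% of would-be PIG-O mutants over and above the loss of other cells, and a brief 10 µM exposure gives us little reason to expect that as a general toxic effect. Some cells with a break at PIG-O may die without Ku70 when they would otherwise have survived with a faulty join, but that is itself Ku70-dependent mutagenesis.

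We should also be careful with the small difference between 18 and 15. Counting noise could move it to zero or double it, so the exact ratio between lines is uncertain. It could hardly close the gap, since a wild-type response would have given a knockout yield of about 75.

So we report induced frequencies of 1.0 × 10⁻⁵ for wild type and 5 × 10⁻⁷ for the knockout, nominally twentyfold lower and possibly indistinguishable from zero. Most peroxide-induced mutations recovered here depend on Ku70, consistent with error-prone non-homologous end joining of oxidative breaks. Without Ku70, those breaks are presumably repaired accurately by homologous recombination or prove lethal.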